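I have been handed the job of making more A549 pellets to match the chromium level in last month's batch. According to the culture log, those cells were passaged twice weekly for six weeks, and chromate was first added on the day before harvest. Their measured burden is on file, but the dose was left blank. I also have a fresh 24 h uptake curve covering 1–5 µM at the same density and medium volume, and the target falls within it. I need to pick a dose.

Do the six weeks matter? They would if the cells had spent them in chromate, since passaged cells can settle well below their first-day burden, and I might then need an acute dose below the maintenance dose. But the log shows just one day of exposure. I am matching one acute treatment to another under the same conditions.

I will subtract untreated background from the target and the curve, interpolate the dose, and treat for 24 h. One pellet from the new batch will go for the routine confirmation assay.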